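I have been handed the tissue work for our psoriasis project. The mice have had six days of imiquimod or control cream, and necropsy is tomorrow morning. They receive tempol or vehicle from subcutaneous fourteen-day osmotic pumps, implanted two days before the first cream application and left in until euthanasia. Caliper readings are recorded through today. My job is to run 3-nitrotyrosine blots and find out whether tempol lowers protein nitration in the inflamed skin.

I will collect the skin at tomorrow's planned endpoint, with the pumps still running. Timing would need more thought if these mice received daily injections. Tempol is short-acting, and after an injection skin 3-nitrotyrosine drops within 30 minutes but returns to diseased levels by 24 hours, even when pathology improves. In that design, I would harvest half an hour after a dose.

These pumps, however, will be well within their delivery period. There is no gap after a last dose in which the drug could clear. An extra injection would only confuse the effect of the infusion, so the ordinary procedure applies.

1. I will take final thickness readings and make sure that the time since the last cream application is matched across groups.
2. I will euthanize the mice in an order that alternates between groups, excise treated skin away from the pump pocket, and snap-freeze it immediately. I will check each pump's residual volume as usual.
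3. I will homogenize the samples in 2% SDS buffer with protease inhibitors and run about 50 µg of protein per lane, with every group represented on each gel.
4. After probing for 3-nitrotyrosine, I will measure each full lane relative to GAPDH, since the modification occurs on many proteins.
5. I will first establish that diseased vehicle skin reads higher than healthy skin. If it does, I will compare tempol with vehicle among the diseased mice.

A lower signal will mean less nitration during infusion. That would fit with less peroxynitrite, though it would not identify the nitrating agent or show that suppression outlasts delivery. If the signal is unchanged, I will report no detectable reduction at this infusion rate, bearing in mind that blots are semiquantitative. Tomorrow's booking stands.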